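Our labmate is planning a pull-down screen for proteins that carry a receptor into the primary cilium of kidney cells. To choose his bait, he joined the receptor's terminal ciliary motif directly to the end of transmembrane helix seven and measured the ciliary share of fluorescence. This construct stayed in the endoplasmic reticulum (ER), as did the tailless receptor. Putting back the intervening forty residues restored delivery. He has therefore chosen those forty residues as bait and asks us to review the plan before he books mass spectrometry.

Before choosing bait, restore the first native basic residue after helix seven, with and without the motif. Check the sequence for a lysine or arginine just beyond the cut. Such residues help anchor a helix's cytoplasmic end, and losing one can hold a receptor in the ER despite a functional motif. His forty-residue addition would have repaired that junction too, so he could spend the screen seeking partners for a segment that recruits no transport factor.

1. Compare the bare truncation, motif alone, basic residue alone, and residue plus motif. Include a version of the last with a neutral residue, to distinguish charge from spacing.
2. Restore any amphipathic helix or lipid anchor in separate constructs.
3. Use a small amino-terminal tag, since a fluorescent protein at the cut could stabilize it and hide retention.
4. Divide background-subtracted ciliary signal by whole-cell signal, and average within each independent culture. Score full-length, untargeted and ER-resident references alongside.
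5. If the receptor is glycosylated, test ER exit by endoglycosidase H resistance, with PNGase F as the fully deglycosylated control. The imaging ratio cannot separate ER from nearby plasma membrane.
6. Repeat in cells lacking the endogenous receptor, remeasuring every reference, because apparent delivery may depend on the intact protein.

Rescue only with residue and motif together would suggest that the junction had masked the motif, which should then be considered as bait. If delivery still fails to exceed the untargeted reference, he has evidence for ER escape at most, and any larger element that improves delivery also remains a candidate. If nothing changes, he should examine other folding or export defects before assuming a missing partner.

The junction effect is known from partial rescue of one receptor and may not apply to his. Until he checks, however, retention does not justify excluding the motif from the screen.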